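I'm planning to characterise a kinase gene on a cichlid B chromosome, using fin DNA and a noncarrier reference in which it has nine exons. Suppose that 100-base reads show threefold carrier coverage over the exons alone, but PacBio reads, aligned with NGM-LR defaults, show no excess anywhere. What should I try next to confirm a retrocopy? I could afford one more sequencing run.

Before buying that run, consider that both measurements count only what a recognition step accepts. Whenever that step depends on a particular local structure, material built differently gives the same result as no material. Sugar chemists meet this when an enzyme that removes terminal galactose leaves certain zebrafish chains untouched: the galactose is there, but attached to an unusual neighbour.

Your long-read aligner expects each exon to be followed by its intron. A retrocopy puts the next exon there instead, so its reads may be clipped or rejected. Deeper sequencing would feed the same filter, and you might abandon a real copy. The short reads have their own blind spot, since they fail to align when they come from sufficiently divergent introns.

Thus exon-only excess would not establish a retrocopy, and flat long-read coverage would not refute one. Reuse your long reads first. Collect the candidates, including clipped and unmapped reads, and realign them with a splice-aware tool such as GMAP. Keep this separate from the genomic pass, because it can leave most ordinary genomic reads unmapped. Carrier-specific reads joining exons directly support a retrocopy, whereas extra reads continuing through variant-rich introns support a complete duplicate. Accept the structure that explains all the alignments and recurs in other carriers.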